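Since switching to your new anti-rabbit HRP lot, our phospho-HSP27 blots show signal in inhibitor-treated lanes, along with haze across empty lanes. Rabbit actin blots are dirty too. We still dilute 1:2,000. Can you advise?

The likeliest cause is that the new lot is too concentrated at 1:2,000. Haze over empty lanes and dirty actin blots both point to the shared secondary, and working strength can differ between lots. Try 1:10,000 for one hour at room temperature in 5% milk in TBS with 0.1% Tween-20, followed by four generous washes of five to ten minutes. Keep the phospho-HSP27 primary in BSA, drain excess ECL reagent and start with short exposures.

To confirm this in one run, load repeated pairs of stimulated and inhibitor-treated lysate and cut the membrane into strips. Probe three with your usual primary, followed by the new secondary at 1:5,000, 1:10,000 and 1:20,000. Give a fourth only the new secondary at 1:2,000. If any old lot remains, include it under your original conditions, and image everything together.

If the haze fades while the stimulated band remains, adopt the cleanest dilution. Bands on the secondary-only strip mean the conjugate is binding something in the lysate, and if they persist on dilution you need another lot or a cross-adsorbed secondary. If the old lot is now dirty too, make fresh blocker and wash buffer, clean the trays and check whether the ECL substrate has changed. Speckling suggests aggregates, which you can remove by spinning the stock at about 10,000 g for five minutes.

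Don't read the signal in treated lanes as inhibitor failure yet, since excess secondary can bring up faint residual phosphorylation while the control band saturates. If a strong 27 kDa band remains on a clean, unsaturated blot, and depends on the primary, test a fresh inhibitor aliquot.

Should the background persist at 1:20,000, or the specific signal fade along with it, send us both lot numbers and the strip images with a replacement request. In the meantime, any anti-rabbit HRP that is working in a neighbouring lab will keep you going.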